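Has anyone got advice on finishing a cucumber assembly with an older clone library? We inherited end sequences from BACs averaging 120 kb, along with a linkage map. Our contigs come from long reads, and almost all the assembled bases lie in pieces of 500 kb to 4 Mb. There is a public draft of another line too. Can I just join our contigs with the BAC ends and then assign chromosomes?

You can. An intermediate linking step, such as ordering against another line's draft, is needed when inserts are several times longer than the pieces being joined. Neighbors then get skipped and land in overlapping chains. Your contigs are at least 500 kb, so a 120 kb clone cannot skip one, and the public draft is unnecessary.

Align the BAC ends, discard ambiguous placements, and make joins supported by two or more consistent pairs. Then assign chromosomes from the linkage map, checking marker order and total length as usual.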